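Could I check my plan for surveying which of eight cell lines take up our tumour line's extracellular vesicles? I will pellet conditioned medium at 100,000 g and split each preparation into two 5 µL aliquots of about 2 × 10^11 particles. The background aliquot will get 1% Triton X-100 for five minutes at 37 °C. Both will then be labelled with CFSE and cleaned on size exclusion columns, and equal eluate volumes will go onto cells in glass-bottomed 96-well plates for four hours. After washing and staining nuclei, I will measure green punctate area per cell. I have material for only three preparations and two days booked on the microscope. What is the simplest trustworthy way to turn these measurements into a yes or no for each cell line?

The natural rule is to call a line positive when intact vesicles give more signal than the Triton aliquot. That works only if the detergent destroys the vesicles while leaving the background comparable.

Free dye should mostly be removed by the columns, and both aliquots share it. Differences in cell size and autofluorescence are largely handled by comparing within each line. Triton carryover could harm cells, although the column and dilution should reduce it greatly.

Lysis is less secure, because detergent can be used up by concentrated membrane. Five microlitres of 1% Triton contains 50 µg, and dividing by 625 g/mol gives 80 nmol. Assuming roughly 10^5 lipids per 100 nm vesicle, your 2 × 10^11 particles contain 2 × 10^16 lipids, which divided by 6 × 10^23 per mole is about 33 nmol. That gives 80/33, or about 2.4 detergent molecules per lipid, which is marginal for cholesterol-rich membranes.

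Your particles may not all be vesicles, so incomplete lysis is only a risk. However, survivors or large fragments could be labelled, elute with vesicles and enter cells. Subtracting that signal could turn a true yes into a no, particularly if uptake or punctate area saturates.

I would therefore dilute both aliquots to 50 µL before treatment, keeping Triton at 1% in the control to supply ten times the detergent. Before imaging, confirm by particle counting that the control eluate has lost at least about 90% of its particles.

Then test all eight lines with each preparation, using one fixed image threshold and averaging wells within each preparation. Call yes when intact signal is at least twice its paired control and visibly above background in all three preparations. Otherwise report no detectable uptake, marking split results as unresolved. Twofold is a practical cutoff, not a significance test.

With lysis confirmed, I expect strong uptake to be called reliably, but am less sure of weak positives, which could reflect surface binding.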